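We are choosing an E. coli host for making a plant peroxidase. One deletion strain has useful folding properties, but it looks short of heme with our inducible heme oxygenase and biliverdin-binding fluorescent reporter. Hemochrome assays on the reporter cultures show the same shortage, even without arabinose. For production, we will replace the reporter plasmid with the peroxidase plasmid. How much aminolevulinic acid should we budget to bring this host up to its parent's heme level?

First find out whether the host is short of heme. Every culture you assayed carried a heme-consuming reporter, which can leak without arabinose and affect the two strains differently. Once it is gone, your mutant could have more heme than its parent.

Grow replicate cultures of both strains with empty vector, alongside induced and uninduced reporter cultures, under matched conditions. Measure heme per biomass chemically. Only the empty-vector mutant-to-parent ratio tells you whether the deletion leaves a shortage to correct. Then establish any supplement dose by titration in the actual peroxidase-producing strain.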